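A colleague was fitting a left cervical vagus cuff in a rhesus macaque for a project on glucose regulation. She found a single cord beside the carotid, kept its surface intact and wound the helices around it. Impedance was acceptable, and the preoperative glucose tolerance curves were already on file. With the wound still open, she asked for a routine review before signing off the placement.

Leaving the epineurium intact is standard, but in rhesus macaques that single cord may include the sympathetic trunk, potentially reversing the cardiac response. She should remove the helices, locate the trunk under magnification and free it, opening any common covering without cutting fascicles. After recuffing, she should test 30-second trains during spontaneous breathing under propofol. Respiration should repeatedly drop by more than a fifth while heart rate hardly moves. Cardiac acceleration suggests sympathetic capture, although support is sparse. She can check by looking for enclosed trunk, reseating and seeing whether it disappears.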